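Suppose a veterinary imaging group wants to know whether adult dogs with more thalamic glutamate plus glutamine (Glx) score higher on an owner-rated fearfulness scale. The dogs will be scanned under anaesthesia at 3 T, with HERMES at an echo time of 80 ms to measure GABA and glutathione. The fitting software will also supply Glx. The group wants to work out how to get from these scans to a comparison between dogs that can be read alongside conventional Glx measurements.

Acquire short-echo-time PRESS in the same voxel as the primary Glx measure, and check the HERMES estimates against it. The reasoning starts with how the numbers are made.

HERMES collects four sub-experiments with different editing pulses. Adding them gives the sum spectrum, while adding and subtracting them gives the GABA difference spectrum. Both use all the acquired data and both contain Glx signal, but the acquisition is optimised for GABA and glutathione. Nothing in this construction guarantees that either will order subjects as PRESS does.

In human adolescents and young adults, neither reliably does so in the anterior cingulate or thalamus, on Siemens 3 T scanners with Osprey fitting. That does not establish the pattern in dogs, and results differ between labs, so the group needs its own check.

Now let H be a dog's HERMES value, and try the calibration H′ = aH + b, with a positive. For any two dogs, H′₁ − H′₂ = a(H₁ − H₂). The sign of the difference is unchanged, so every dog keeps its rank. Calibration can thus match the PRESS mean while leaving any disagreement in order intact. The quantity to examine is rank agreement, which leads to these steps.

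1. Run both scans in each dog. PRESS at 35 ms with 64 averages, repeated every 2 seconds, takes 128 seconds, plus setup and a water reference.
2. Rank the n dogs separately on PRESS, sum and difference Glx.
3. For each HERMES estimate, let d be a dog's rank minus its PRESS rank. Without ties, Spearman's correlation is ρ = 1 − 6Σd²/[n(n² − 1)]. With ties, correlate the averaged ranks.
4. Obtain confidence intervals, for example by resampling dogs. A convincingly strong correlation supports substitution for ranking, though not for absolute values.
5. Keep HERMES-only values exploratory and separate, and answer the fearfulness question with PRESS Glx.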